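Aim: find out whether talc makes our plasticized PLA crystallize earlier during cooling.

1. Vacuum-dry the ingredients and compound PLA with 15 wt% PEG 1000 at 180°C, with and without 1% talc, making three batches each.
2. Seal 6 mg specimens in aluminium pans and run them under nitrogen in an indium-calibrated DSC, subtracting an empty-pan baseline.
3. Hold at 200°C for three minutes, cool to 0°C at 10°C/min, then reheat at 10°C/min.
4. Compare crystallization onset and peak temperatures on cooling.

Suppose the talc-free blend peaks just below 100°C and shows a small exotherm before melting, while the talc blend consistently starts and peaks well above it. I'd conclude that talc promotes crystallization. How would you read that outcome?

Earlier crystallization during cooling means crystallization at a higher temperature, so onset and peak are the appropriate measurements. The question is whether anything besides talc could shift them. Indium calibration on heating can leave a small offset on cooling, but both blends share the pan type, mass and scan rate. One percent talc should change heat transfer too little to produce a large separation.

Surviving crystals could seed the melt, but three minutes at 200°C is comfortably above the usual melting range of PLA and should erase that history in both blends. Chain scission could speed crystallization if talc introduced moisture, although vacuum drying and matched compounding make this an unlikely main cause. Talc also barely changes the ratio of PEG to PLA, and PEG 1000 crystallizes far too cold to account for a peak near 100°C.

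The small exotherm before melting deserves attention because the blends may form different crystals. Whether they actually do cannot be read from these traces. Neat PLA tends to give disordered alpha-prime below about 100°C, but a plasticizer can move that boundary, so with 15% PEG both blends could well form ordered alpha on cooling. The exotherm points to some alpha-prime converting before it melts, yet that material could have appeared during the second heating.

The useful question is which claims depend on resolving this. A percent crystallinity would, because the forms have different heats of fusion, and assuming alpha-prime for crystals that are really alpha would overstate it. A statement about which form talc favours would also need diffraction. The stated aim involves neither. It asks only whether crystallization comes earlier, and step 4 answers that from cooling temperatures, with the same PEG content, melt treatment and scan rate in both blends. Even if the forms did differ, the blend containing talc would still have crystallized first.

I would proceed as planned and report the onset and peak temperatures with their batch scatter. A consistent rise in both supports the conclusion that talc promotes crystallization at 10°C/min, and the small exotherm gives no reason to withhold it.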